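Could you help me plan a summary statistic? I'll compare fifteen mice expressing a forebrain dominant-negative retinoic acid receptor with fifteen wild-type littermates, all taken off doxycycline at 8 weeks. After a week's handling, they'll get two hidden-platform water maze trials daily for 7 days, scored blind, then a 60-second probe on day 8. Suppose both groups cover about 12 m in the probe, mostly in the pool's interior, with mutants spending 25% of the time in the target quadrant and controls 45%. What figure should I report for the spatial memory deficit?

The natural measure is the share of probe time spent in the target quadrant, because it has a built-in reference: a mouse searching without regard to the platform's location averages 25%. Your controls are 20 percentage points above that, while the mutants show no preference for the target.

Before calling that a memory deficit, it is reasonable to ask whether the mutants simply swim poorly or are more anxious, since a forebrain manipulation could affect either. To explain the gap, they would have to be slow, float or hug the wall enough to keep them from searching. However, both groups cover about 12 m in 60 seconds, or roughly 20 cm per second, which is a normal swimming speed for mice. Both also stay mostly in the interior. The mutants are therefore searching as actively as the controls without concentrating on the right place, and neither explanation fits. Using littermates with the same doxycycline schedule and handling, and scoring blind, further supports attributing the difference to the transgene.

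Use each mouse's target quadrant percentage as one observation, giving fifteen per group. Calculate the difference in means with a 95% confidence interval, for example by Welch's method, and show each group against the 25% chance line. The interval will have to come from the individual scores. I would avoid describing the result as a 44% reduction, because that treats zero as the floor when chance is 25%. Since the probe follows training, the deficit could reflect impaired learning of the location, impaired retention or both.

Report a spatial memory deficit of 20 percentage points in target quadrant time, with mutants at chance (25%) and controls at 45%.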